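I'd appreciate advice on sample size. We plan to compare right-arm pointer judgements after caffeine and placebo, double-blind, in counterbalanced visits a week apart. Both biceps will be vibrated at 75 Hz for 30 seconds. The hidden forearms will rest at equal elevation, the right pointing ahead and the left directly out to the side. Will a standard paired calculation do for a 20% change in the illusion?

Drug carryover would be most people's concern, but a week is ample for caffeine to clear.

Stimulating a limb's partner does make me pause, since a report about one side can draw on both. With parallel forearms, vibrating the other biceps shrinks the extension illusion by about a fifth despite the pointer, probably because the brain compares the arms. That would also shrink the number of degrees in your 20% target.

However, this influence depends on alignment, and your forearms point 90° apart, where it largely disappears.

Use the standard calculation. Estimate the mean illusion and the standard deviation of between-visit differences in a pilot, take 20% of that mean as your effect, and size the study for a paired test. No allowance for the left arm is needed.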